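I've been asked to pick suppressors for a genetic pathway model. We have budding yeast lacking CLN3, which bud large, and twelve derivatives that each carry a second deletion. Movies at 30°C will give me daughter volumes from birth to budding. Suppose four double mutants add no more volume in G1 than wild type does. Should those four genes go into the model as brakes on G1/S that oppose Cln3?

Before drawing arrows, I have to know whether the delay has gone. Log volume gain is specific growth rate times G1 length for exponentially growing cells, so a second deletion that slows growth can cancel the extra gain while leaving the delay intact. I can't assume slow cells wait to make up the volume. In wild type, daughters matched for birth size average nearly equal G1 times across media with doublings of 86–124 minutes.

I'll put each double mutant and the cln3 parent into shared birth-size bins, take the difference in median G1 minutes in each, and average. I'll do the same for gain, using at least 300 daughters per strain to confirm a hit. If only gain falls, slow growth is enough to explain the apparent rescue.

Steady timing isn't established beyond 124 minutes. For any slower strain, I'll first see whether size-matched wild-type G1 shifts in an equally slow medium, and treat minutes as confounded if so. A gene enters the model as a candidate inhibitor when deleting it cuts both the wait and the gain.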